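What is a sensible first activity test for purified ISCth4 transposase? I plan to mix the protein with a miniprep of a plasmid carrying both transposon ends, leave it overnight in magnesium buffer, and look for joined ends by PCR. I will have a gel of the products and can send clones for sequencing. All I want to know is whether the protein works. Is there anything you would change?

Your PCR signal arises when the enzyme joins one transposon end to the other, giving outward-facing primers a short junction to amplify. ISCth4 does this detectably in vitro on linear donor, but not on the same plasmid when supercoiled. A miniprep is mostly supercoiled, so good protein could look dead.

Cut the plasmid once before adding enzyme, away from the ends, their flanks and the stretch you will amplify. Incubate 500 ng with 500 nM transposase in 100 μl containing 5 mM magnesium acetate for 18 hours at 37°C. Run two negative controls, one with inactive enzyme on that donor and one with active enzyme on a linear one-end donor.

Amplify 5 μl of stopped reaction for 35 cycles. Expect both primer-to-end distances plus a short spacer, and disregard other sizes. Clone that band, sequence about two dozen colonies because most may not be junctions, and match the spacers to your donor's flanks.

Whether cutting helps by removing supercoils or by opening the circle is unsettled. It works either way, so digest first.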